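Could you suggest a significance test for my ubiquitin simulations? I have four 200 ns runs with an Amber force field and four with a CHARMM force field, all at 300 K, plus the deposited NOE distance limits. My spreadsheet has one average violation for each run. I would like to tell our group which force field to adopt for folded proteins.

An NOE averages over many molecules, so combine each force field's four runs before scoring. For these long trajectories, calculate R = [mean(r^−6)]^(−1/6) across all analyzed frames, then average max(0, R − limit) across all restraints. If the worst violations share a residue, check its assignment, since one mistake can tilt the comparison.

That answers the question for ubiquitin alone. Your replicates cannot reveal how much proteins differ. A group-wide recommendation needs dozens of proteins, further metrics such as hydrogen bonds and J-couplings, and a mixed-effects model with force field fixed and protein random.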